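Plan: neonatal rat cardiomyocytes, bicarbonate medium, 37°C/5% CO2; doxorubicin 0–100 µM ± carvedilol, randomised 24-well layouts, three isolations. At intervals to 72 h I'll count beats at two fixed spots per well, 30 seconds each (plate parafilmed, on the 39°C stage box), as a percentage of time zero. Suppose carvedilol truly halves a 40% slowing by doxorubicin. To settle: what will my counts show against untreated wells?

Two 30-second counts in each of 24 wells keep a plate out for roughly half an hour. Beating responds to temperature and pH, so cooling and CO2 loss could make late wells differ from early ones. The heated box should hold the medium near physiological temperature, and Parafilm slows gas loss without stopping it. Dividing by time zero cancels only drift that repeats between sessions, but randomisation spreads the remainder across treatments. To erase or mimic the rescue, drift would have to separate the treatment groups by about 20 percentage points across three independently arranged isolations. Extra scatter is much more likely.

Carvedilol wells also differ in having their adrenergic receptors blocked, which might lower the rate independently of protection. These cultures have no sympathetic input, however, so there is little drive to remove. Direct ion-channel effects become relevant at higher, micromolar concentrations, and the carvedilol wells without doxorubicin already test for them. With solvent matched, there is no particular reason to expect this to conceal the stated rescue.

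Untreated cultures can also speed up or slow down over 72 hours. Their values therefore need not stay at 100% of time zero, and each treatment should be compared with untreated wells from the same session.

At the dose and time where the supposed effect holds, the counts should show doxorubicin at about 60% of untreated and doxorubicin plus carvedilol at about 80%. For illustration, if untreated wells give 50 beats per 30 seconds, the others would give about 30 and 40, an easily countable difference. If untreated wells have fallen to 90% of time zero, the others would read about 54% and 72%. Towards 100 µM and at later times, cells will probably stop beating or die with or without carvedilol, so the partial rescue should be clearest where they are still beating.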